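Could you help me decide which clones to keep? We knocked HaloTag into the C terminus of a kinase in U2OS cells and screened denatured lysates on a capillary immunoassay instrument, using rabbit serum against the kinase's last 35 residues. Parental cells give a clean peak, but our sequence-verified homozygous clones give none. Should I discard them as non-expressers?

Normally no peak is read as no protein, but your serum may be unable to bind the fusion. Even a polyclonal can depend on the free terminal carboxyl group, which tagging removes and denaturation cannot restore. How often this happens is unknown, so test before discarding anything.

Run parental and clone lysates with your serum and, in separate capillaries, an antibody against a distant region. Look for a peak at the native apparent mass plus 33 kDa. If only the second antibody finds it, screen with that antibody. If neither does, expression remains unconfirmed.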